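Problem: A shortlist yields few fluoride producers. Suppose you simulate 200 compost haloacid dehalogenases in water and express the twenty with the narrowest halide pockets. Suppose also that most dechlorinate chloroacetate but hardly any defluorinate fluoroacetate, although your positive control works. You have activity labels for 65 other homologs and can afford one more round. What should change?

**Likely fault.** Suspect the selection rule. Pocket width without substrate does not discriminate defluorinators, so active enzymes may remain among the 180 rejects. Clade membership does not discriminate them either. Defluorination depends partly on residues beyond the active site, C-terminal ones included, in at least one homolog pair, and your compost enzymes could be similar.

**Rebuild the ranking.**

1. Pool your confirmed results with the 65 labels and align the proteins without clipping their ends.
2. Fit a 1,000-tree random forest. Use stratified 80/20 splits and three repeats of 10-fold cross-validation for tuning.
3. Above all, score it against nearest-homolog ranking on entire clusters it never saw. Never separate a mutant from its parent.
4. Spend about twelve assays on diverse high and low scorers, adding positive and negative controls, to see whether high scores enrich for activity.

**Run the screen.**

1. Remove phosphate, which interferes above 100 µM, with two cell washes in 2 mL of 20 mM HEPES at pH 8.
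2. Resuspend in 1 mL and hold at 37 °C for 24 hours with 1 mM fluoroacetate.
3. Add 40 µL of freshly made reagent (7.8 M HCl, 400 µM xylenol orange, 250 µM zirconium) to 200 µL of supernatant.
4. Measure A480/A540 within 15 minutes, using standards in negative-control supernatant. Fluoride exceeds 100 µM above a ratio of 1.8 and is under 10 µM below 1.2.
5. Run chloride release from 30 mM chloroacetate alongside to identify proteins that are simply inactive.
6. Purify the hits and confirm them by ion chromatography. Assay any more heavily fluorinated target directly.

**Choose the rest.** Drop the pocket filter unless it enriches for hits while retaining known defluorinators. If the forest wins and enriches, order varied candidates above roughly 0.8 and just a few at 0.5 or less, treating both numbers as adjustable. Otherwise use nearest homologs if they predict well, and failing that, order the most diverse set you can afford.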